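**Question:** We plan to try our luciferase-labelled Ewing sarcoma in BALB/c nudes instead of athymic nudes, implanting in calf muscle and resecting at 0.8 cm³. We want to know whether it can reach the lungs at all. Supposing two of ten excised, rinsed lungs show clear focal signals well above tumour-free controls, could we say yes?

**Best answer:** Your method sees only cases that have grown past a detection limit, and that misleads when silence is taken for absence. This strain switch can leave metastases too small to glow even when about 60% of mice have them. Labs report mixed results, so an incidence study should check for this and be scored and powered on histology.

Your claim, though, rests entirely on the positives. The eight dark lungs might well contain deposits, but finding them could only turn a yes into another yes. Go ahead with imaging, and if you get those signals, report that the line can reach the lungs in this host.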